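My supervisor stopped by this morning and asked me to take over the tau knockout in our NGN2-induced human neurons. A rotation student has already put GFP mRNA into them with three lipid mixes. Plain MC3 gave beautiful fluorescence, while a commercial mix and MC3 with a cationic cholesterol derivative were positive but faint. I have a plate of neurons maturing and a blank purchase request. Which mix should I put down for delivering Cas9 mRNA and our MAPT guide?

I think the request has to list a little of all three. The result I care about is indels, and nobody has measured any yet.

It's reassuring that the student used our own neurons, but matching the cells leaves the payload unmatched. Green cells needed just one short message. Edited cells will need a far longer message and a little guide, both active in the same place. That switch can be enough to leave a mix that glows several times brighter well behind on editing. Diminishing returns alone would never swap the order, so fitting a saturation curve won't predict it. Nor should I favor faint mixes. Support for this effect is limited, its cause is unsettled, and I can't say how likely it is here.

So the old data get two jobs: showing that RNA enters, and warning me about damaged cultures. Both faint mixes stay in.

On the bench, I'll combine equal masses of Cas9 mRNA and chemically modified MAPT guide and encapsulate that same mixture three ways. A well of 20,000 neurons gets 62.5 ng of each RNA in 100 µL. I'll also run a quarter dose, in case the full dose pushes everything to the ceiling. Three mixes at two doses in triplicate makes eighteen wells, plus untreated controls.

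Harvesting after a few days could undercount edits, so I'll book sequencing for two weeks out. Within each dose I'll average the indel fractions, take ratios between mixes, and check survival.

The big purchase waits until the front-runner holds up with remade particles on our next differentiation. Should the mixes differ no more than batches do, I'll take the gentler, cheaper option.

If we later add a repair-targeting siRNA, I'll test again. It has to beat nontargeting siRNA and also plain Cas9 plus guide at the same total RNA, because it takes up part of the dose.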